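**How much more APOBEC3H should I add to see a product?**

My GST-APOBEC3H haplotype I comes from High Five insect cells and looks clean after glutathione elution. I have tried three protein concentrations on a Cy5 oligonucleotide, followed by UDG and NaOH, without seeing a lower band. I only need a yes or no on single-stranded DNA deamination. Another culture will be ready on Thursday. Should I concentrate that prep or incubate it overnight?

On Thursday, leave the protein on the resin and put the beads straight into the reaction. This particular fusion can go from active to undetectable when eluted, so your blank lanes do not amount to a "no", and concentrating may just give you more inactivated protein. The mechanism is unknown, and I would not count on a quicker elution or RNase to fix it.

Have everything ready before lysis, because beads left at 4°C lose activity too. These are starting conditions:

1. After binding, rinse the resin with cold PBS containing 250 mM NaCl and 1% Triton X-100. Rinse again with the Triton left out.
2. Add one bed volume of 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT to get a 50% slurry.
3. Put 18 µL in each tube right away. Use a wide-bore tip and resuspend every time.
4. Add 2 µL of your oligo at 1 µM, for 100 nM final. It should have just one cytosine, directly after a thymine.
5. Give it two hours at 37°C with enough agitation to prevent settling.
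6. Spin down, take the liquid through UDG and then NaOH, and load a denaturing gel.

Your readout is lower band/(lower band + upper band), after background subtraction. You have your "yes" if product appears with wild-type beads but not with E56A catalytic mutant beads or when UDG is omitted. Also incubate a uracil oligo with beads to show that DNA comes back and gets cut.

If the band is faint, use more or fresher resin and try RNase A side by side, as RNA can inhibit this enzyme.

The elution problem rests on a qualitative observation, but you can check it by eluting part of Thursday's batch and testing both forms at equal protein amounts.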